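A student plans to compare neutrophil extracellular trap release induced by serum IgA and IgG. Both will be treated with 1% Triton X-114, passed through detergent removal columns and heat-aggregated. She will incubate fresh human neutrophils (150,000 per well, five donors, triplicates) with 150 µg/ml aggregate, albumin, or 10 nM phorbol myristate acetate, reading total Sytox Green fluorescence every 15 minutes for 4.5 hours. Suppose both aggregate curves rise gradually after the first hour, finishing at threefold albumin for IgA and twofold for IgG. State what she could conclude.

The reagent I would examine first is Triton X-114, because any that survives the columns could permeabilise neutrophils, and the two proteins might retain different amounts. Lysis needs very roughly 0.005–0.01% detergent. Removal of about 99%, followed by a tenfold or greater dilution into the wells, would leave 0.001% or less. A lytic residue should also produce an early rise, whereas her curves lag for an hour. Carryover is therefore an unlikely explanation, and albumin taken through the same processing would check it.

Sytox itself stains any accessible DNA, including that in dead cells. For ordinary toxicity to explain the ranking, the IgA preparation would need to cause about twice the excess leakage of IgG. Fresh neutrophils generally remain intact over this period, early apoptosis excludes the dye, and a delayed, gradual rise fits the expected response to Fc receptor clustering. NET release is the likelier reading, although images of extracellular DNA with elastase or myeloperoxidase would establish it directly.

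Finally, heating may aggregate the isotypes differently, so equal mass need not mean equal receptor clustering. This could affect the size of the gap and limits the comparison to these preparations.

She could conclude that both aggregates induce DNA exposure consistent with NET release, and that IgA is the stronger stimulus at 150 µg/ml. Its total signal is 1.5 times that of IgG, or twice the increase above albumin. Those ratios describe fluorescence and should not be reported as NET counts or as relative potency across doses.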